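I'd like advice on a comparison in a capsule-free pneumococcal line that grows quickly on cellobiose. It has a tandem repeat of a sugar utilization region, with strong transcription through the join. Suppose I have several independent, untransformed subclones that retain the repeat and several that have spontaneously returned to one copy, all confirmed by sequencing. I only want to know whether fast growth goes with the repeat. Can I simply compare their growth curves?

Yes. Trouble arises when a cassette matching both copies is used to ask which one matters, because every transformant can carry it in the first copy and look unchanged. You are inserting no cassette, and your question concerns the duplication as a whole.

Grow both sets of subclones in the same cellobiose medium, with replicates and matched starting densities, and include the parent. If those retaining the repeat are consistently faster than those that lost it, conclude that the duplication tracks with fast growth.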